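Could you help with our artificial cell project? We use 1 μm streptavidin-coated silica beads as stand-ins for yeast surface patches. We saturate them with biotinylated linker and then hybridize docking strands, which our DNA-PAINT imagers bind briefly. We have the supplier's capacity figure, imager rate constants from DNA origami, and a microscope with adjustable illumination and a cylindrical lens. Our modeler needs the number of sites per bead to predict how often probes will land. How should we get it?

Count binding events over whole beads and convert them to sites with a kinetic simulation. Streptavidin beads prepared this way can offer imagers about a thousandth of their nominal capacity, so plan for hundreds of sites. Packing estimates also run high, and bulk assays include strands that imagers cannot reach. The evidence covers one bead product and the cause is untested, so your silica beads need their own measurement.

1. Use inclined (HILO) illumination with the cylindrical lens for astigmatic imaging. TIRF reaches only the bottom of a bead.
2. Choose concentration c and duration t so that the expected events per site, n = k_on × c × t, are near one. For k_on = 10⁶ M⁻¹ s⁻¹, 500 pM for 30 minutes gives 0.9. Use 100 ms frames, and lower c if spots overlap.
3. Find beads by autofluorescence and isolate their localization clouds with DBSCAN. Exclude misshapen clouds, and record the fraction of beads indistinguishable from background.
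4. Merge localizations in consecutive frames into events, splitting groups separated by more than the mean lateral uncertainty. Avoid whole-bead qPAINT dark times if events occur simultaneously.
5. Simulate beads with a range of site numbers N, using binding rate k_on × c and your off-rate. For each real bead, read off the N that reproduces its event count E. This corrects for both unvisited and revisited sites, and should roughly match E/n.
6. Check that N holds steady with half the movie or another concentration, and that noncomplementary strands give far fewer events.

Give your modeler the distribution, labeled as origami-equivalent accessible sites, together with the on-rate you assumed. A slower true on-rate lowers the count proportionally without failing these checks, so the model must use the same rate. The approach is demonstrated up to about 2,000 sites per μm² and does not measure total DNA loading.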